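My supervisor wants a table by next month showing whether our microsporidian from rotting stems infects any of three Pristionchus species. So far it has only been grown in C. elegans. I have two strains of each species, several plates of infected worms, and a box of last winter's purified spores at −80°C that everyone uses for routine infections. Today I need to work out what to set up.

A negative only describes the spores that were used, and spores kept at −80°C can stop infecting a marginal host while still working in C. elegans. With last winter's box, I could get a good control and three misleading zeros.

So I will start from the infected plates. With larvae timed to be ready, I will purify, filter, count, and inoculate in one day, without freezing. All six strains get matching standard and higher doses, beside C. elegans and spore-free controls. I will score meronts and spores at about 72 hours at 23°C, revisit negatives at 120, and do three rounds with new spores each time.

My table will show spore age, storage history, and counts. Zeros will read "no infection detected", with a 95% upper bound near 3/n for that inoculum.

The storage loss is barely documented and may not affect our isolate. If I find a poor host, I can retest it with the same preparation and dose after freezing. Meanwhile, the box remains fine for routine C. elegans work.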